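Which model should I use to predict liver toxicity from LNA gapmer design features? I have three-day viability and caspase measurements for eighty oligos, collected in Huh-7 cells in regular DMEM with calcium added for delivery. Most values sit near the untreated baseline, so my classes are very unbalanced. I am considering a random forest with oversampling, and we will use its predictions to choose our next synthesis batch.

Fix the labels before choosing a model, because some of your negatives may be hepatotoxic. Huh-7 cells supplied with glucose can ride out mitochondrial damage using glycolysis, and so may respond only faintly to a harmful gapmer that entered perfectly well. Oversampling cannot recover a response the assay never produced.

Regenerate the measurements with the cells dependent on oxidative phosphorylation. Use DMEM without glucose, supplemented with 10 mM galactose, 10% FBS and 9 mM CaCl₂, and retain a matched glucose arm. First pilot two to five days with known toxic and tolerated oligos, choosing a time when they separate and untreated cells are still healthy. Then run the library at concentrations up to roughly 3 µM.

Normalize background-subtracted values to no-oligo wells sharing the same sugar and calcium. Assign labels from concentration-dependent death or caspase activation in galactose, with cutoffs taken from your controls.

After that, start with penalized logistic regression. Support for this assay in gapmers is narrow, so compare your labels with available animal outcomes before they guide synthesis.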